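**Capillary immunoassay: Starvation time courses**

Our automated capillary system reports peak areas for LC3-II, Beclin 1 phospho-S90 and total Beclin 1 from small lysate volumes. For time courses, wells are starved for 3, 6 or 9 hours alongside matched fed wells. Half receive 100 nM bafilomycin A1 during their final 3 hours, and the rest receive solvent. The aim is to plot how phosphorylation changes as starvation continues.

Phospho-S90 peaks from bafilomycin wells can reflect the drug as well as starvation, because this dose stimulates phosphorylation even during feeding.

1. Convert areas to phospho/total ratios, since Beclin 1 input varies between capillaries.
2. Plot starved/fed at each time using solvent wells, since a drug-elevated baseline could flatten the curve.
3. Plot fed bafilomycin/fed solvent separately to reveal the drug's own effect.
4. Pretreat spare fed wells with 5 mM N-acetylcysteine for 1 hour before drug or solvent. Expect this to prevent the rise, which tests the still provisional explanation that reactive oxygen species cause it.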